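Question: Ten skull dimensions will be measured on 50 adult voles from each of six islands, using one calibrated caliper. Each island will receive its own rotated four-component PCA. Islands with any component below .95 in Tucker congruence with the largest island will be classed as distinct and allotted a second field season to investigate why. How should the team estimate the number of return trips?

Model answer: Disagreement between instruments is no issue with a single caliper. The schedule does, however, treat any gap between independently estimated patterns as real. Such gaps arise even between samples of one population, because each fit captures chance covariation and may orient its axes differently.

Here both the reference island and each comparison island contribute error, so the rule will probably order too many trips, some to explain differences that are not there.

Trips should not be counted from the cutoff, which identical components often miss even under maximal congruence rotation. Standardize within islands, treat each as its own cluster, and fit all six together with zero to four components constrained to equal loadings. Components that can be constrained with little loss of explained variance are provisionally shared. Performance with so few groups is untested, so check recovery on simulated data of this size. Budget return trips where island-specific components clearly improve the fit.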